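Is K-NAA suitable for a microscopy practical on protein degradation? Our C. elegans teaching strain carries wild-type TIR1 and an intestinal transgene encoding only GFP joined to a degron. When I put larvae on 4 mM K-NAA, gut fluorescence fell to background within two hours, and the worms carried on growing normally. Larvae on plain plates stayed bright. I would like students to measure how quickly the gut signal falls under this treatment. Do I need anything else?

Your setup is suitable as it stands. A second auxin is needed when someone takes normal growth to mean that a tagged worm protein is unnecessary. IAA and K-NAA can differ in whether they cause arrest, and a fading signal does not tell you which will, so that claim calls for both at 4 mM with their own controls.

Here the degron is attached only to GFP, which has no job in development. Healthy growth is expected, and the fluorescence you image is itself the quantity you want to know.

Have students place larvae of the same stage on K-NAA and plain plates, then image a fresh sample from each at the start and every 15 minutes for at least two hours. Keep the exposure fixed and avoid saturated pixels. Subtract background measured in the same gut region of worms without GFP, because the intestine autofluoresces. Divide the treated mean by the untreated mean at each time, plot the ratio, and read off when it reaches one half. Report that time as applying to this reporter on 4 mM K-NAA.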